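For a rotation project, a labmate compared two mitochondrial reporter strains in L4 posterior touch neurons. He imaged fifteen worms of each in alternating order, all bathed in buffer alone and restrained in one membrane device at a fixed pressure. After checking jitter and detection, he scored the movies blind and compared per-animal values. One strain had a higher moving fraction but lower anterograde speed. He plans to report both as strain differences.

His reading is sound. More mitochondria moving at lower anterograde speed is also what levamisole produces, and it would be a concern if one strain had received that paralytic and the other had not. These worms all sat in buffer alone under identical restraint, so that explanation is excluded and drug controls would add nothing. He should proceed with the per-animal comparison, presenting moving count over total and anterograde speed as separate outcomes, each with a confidence interval for the difference between strains.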